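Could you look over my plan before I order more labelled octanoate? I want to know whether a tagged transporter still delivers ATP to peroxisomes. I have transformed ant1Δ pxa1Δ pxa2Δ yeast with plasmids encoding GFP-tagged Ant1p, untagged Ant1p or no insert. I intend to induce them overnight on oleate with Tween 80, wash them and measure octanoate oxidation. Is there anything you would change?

Your transporter is Ant1p, an adenine nucleotide carrier that does not carry acyl-CoA. Oleate causes trouble when the protein under test readily accepts oleoyl-CoA, as ABCD2 and ABCD3 do, because that substrate apparently competes with ATP. This does not apply to your constructs, so keep your induction as planned.

Incubate washed cells with 10 µM labelled octanoate for one hour at 28°C. Add labelled CO₂ to acid-soluble products and divide by time and cell number. A rate above empty vector and close to untagged Ant1p indicates that the tag is tolerated.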